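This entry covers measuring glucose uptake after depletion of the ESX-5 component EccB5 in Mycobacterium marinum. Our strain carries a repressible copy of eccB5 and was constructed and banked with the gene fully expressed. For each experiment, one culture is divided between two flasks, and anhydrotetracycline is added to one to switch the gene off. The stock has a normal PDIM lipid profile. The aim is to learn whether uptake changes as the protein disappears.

Hidden envelope defects are a particular concern when a clone has had to grow without an essential ESX-5 gene. That selects for leaky cells, even ones making PDIM, and calls for comparing ampicillin sensitivity in parent, mutant and complemented strains. Here the gene stayed on throughout isolation, so that selection never occurred. Proceed with the ordinary paired comparison.

1. Start from a fresh vial, because PDIM can be lost during prolonged passage.
2. Give the untreated flask an equal volume of solvent, so that the flasks share both their genetic background and their handling.
3. Confirm depletion by immunoblot, because existing protein persists after transcription stops.
4. Sample before growth falters, because failing cells can take up less of any nutrient.
5. Measure initial uptake rates and normalize to biomass, so that cell density does not distort the comparison.
6. Treat a strain without the switch in the same way, to reveal effects of anhydrotetracycline itself.
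7. Repeat with three independent cultures to estimate variation, and report the ratio of depleted to untreated rates.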